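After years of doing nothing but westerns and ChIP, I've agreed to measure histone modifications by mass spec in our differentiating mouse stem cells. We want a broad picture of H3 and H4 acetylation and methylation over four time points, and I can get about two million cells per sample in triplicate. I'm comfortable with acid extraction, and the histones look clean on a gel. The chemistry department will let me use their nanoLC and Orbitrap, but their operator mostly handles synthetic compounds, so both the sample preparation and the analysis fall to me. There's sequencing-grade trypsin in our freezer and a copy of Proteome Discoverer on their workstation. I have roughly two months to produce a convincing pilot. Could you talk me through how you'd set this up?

I'd use bottom-up analysis with propionylation before and after trypsin, following the Garcia lab's published protocol. Trypsin alone cuts histone tails into tiny pieces. Blocking the lysines restricts cleavage to arginine, giving consistent peptides that stick to C18.

Two million cells should be plenty. Include sodium butyrate and protease inhibitors during extraction, and dissolve 10 to 20 µg histones in 20 µL of 50 mM ammonium bicarbonate. In a hood, add 5 µL of fresh 1:3 propionic anhydride in acetonitrile, immediately restore pH 8 with ammonium hydroxide, incubate for 15 minutes and dry. Repeat, digest overnight with 1:20 trypsin, then propionylate twice more to cap the new N-termini. Desalt on C18 StageTips.

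Ask the operator for about 2 to 35% acetonitrile in 0.1% formic acid over 60 minutes at 300 nL/min, loading roughly 500 ng. Use 60,000-resolution MS1 over m/z 300 to 1100 and DIA windows of about 25 m/z, since fragments help distinguish isomers such as H3K18ac and H3K23ac. Start with a clean column, randomise the order and inject a pooled sample regularly.

Quantify with EpiProfile, which needs MATLAB, or the free Skyline, expressing each form as a percentage of all forms of that peptide. Proteome Discoverer is useful for confirming identities from a DDA run of the pool. Search mouse histones with Arg-C specificity, fixed N-terminal propionyl, and variable lysine propionyl, acetyl, dimethyl, trimethyl and methyl plus propionyl (+70.042 Da), because monomethyl lysine also gets derivatised.

Spend the first three weeks practising on spare histones, with an HDAC inhibitor treatment as a positive control, aiming for about 95% propionylation. Poor labelling usually means old anhydride or low pH. Then process all twelve samples together, leaving three weeks for analysis and a couple of confirmatory westerns.

H3K4me2 and H3K4me3 elute very early and are easily lost. If they are central to your story, use phenyl isocyanate for the post-digestion labelling to improve their retention.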